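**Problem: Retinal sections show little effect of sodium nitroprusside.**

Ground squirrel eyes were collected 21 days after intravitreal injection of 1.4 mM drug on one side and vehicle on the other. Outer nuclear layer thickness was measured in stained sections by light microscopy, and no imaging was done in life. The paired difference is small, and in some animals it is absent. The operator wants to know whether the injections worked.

**Possible cause:** Both retinas may have degenerated. Nitroprusside at this strength can injure the vehicle side, and pairing cancels whatever damage the eyes share. Some animals also fail to respond, and a paired difference cannot distinguish these cases.

**Check:** Before raising the dose, obtain identically processed sections from unexposed squirrels of similar age and season. Mask the slides and measure several corresponding regions. Calculate 1 − thickness/mean unexposed thickness separately for drug and vehicle eyes, and count eyes with focal lesions. Two thin retinas suggest bilateral injury, whereas two normal ones suggest no response. This direct check is needed because the scant evidence for opposite-eye damage comes from imaging without histology.

**If no reference tissue exists:** Report only the between-eye difference, and say that it may underestimate the effect. Apply no correction factor.

**Prevention:** Randomize separate animals to bilateral vehicle injections. Since sections cannot supply a baseline, add optical coherence tomography before dosing and before collection. Compare each eye's proportional loss with that of the control animals, analyzing by animal and reporting both sides as outcomes.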